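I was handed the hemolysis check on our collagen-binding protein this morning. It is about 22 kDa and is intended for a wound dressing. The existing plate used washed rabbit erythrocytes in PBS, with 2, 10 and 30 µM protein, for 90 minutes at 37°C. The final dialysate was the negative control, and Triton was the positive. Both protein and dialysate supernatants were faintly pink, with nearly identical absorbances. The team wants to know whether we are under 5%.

Why is the dialysate pink? It matches the salts, but it contains no protein, and washed cells can lyse without any. If our protein shields them from that damage while doing a little of its own, I would get this very plate. For now I can say only that lysis did not exceed dialysate.

I need a repeat with BSA dissolved in that dialysate as the zero, matched at 2, 10 and 30 µM. BSA is about three times heavier than our protein, so I will add a mass-matched series too. Test, BSA, dialysate and Triton wells will share a plate, and time-zero samples will show how much background arises during incubation.

At each dose I will calculate 100 × (A_test − A_BSA) / (A_Triton − A_BSA) and compare that with 5%, listing dialysate separately. If the BSA wells themselves climb well above time zero, I will try fresher cells or a shorter incubation.

A slight excess could just be weaker protection than albumin gives. Before calling it activity, I want a dose response and a second inert protein.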